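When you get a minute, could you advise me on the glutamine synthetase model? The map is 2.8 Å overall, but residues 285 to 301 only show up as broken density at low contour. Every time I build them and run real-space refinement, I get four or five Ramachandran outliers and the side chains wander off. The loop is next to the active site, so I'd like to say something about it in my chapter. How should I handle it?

I'd leave the unsupported residues out. Broken density and recurring outliers in a 2.8 Å map usually mean a mobile loop, which is common around the glutamine synthetase active site. Build inward from each end while the backbone is convincing, and leave a gap.

Before settling, I'd spend a day or two on these checks:

- Look at unsharpened and locally filtered maps, since global sharpening often fragments weak density.
- If this is cryo-EM, try symmetry expansion and 3D classification without alignment, using four to six classes and a soft mask around one active site. The loop may be ordered in some subunits.
- If continuous backbone appears, start from a homolog or AlphaFold model and refit in ISOLDE or Coot, then refine with reference and Ramachandran restraints. Keep it only if both fit and geometry hold up.

For the chapter, you could write, "Residues 285 to 301, adjacent to the active site, showed weak, discontinuous density and were not modeled, consistent with conformational flexibility." Show the gap as a dashed line alongside the density at a stated contour. Superimposing a substrate-bound homolog, if its loop is ordered, lets you discuss closure on binding as a hypothesis, without claiming side-chain contacts your map can't support.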